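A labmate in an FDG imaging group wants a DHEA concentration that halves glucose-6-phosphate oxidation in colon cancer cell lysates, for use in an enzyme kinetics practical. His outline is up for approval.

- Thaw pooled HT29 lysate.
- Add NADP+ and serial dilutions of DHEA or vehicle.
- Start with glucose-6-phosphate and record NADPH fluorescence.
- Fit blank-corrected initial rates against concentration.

The practical concerns glucose-6-phosphate in lysates, so this assay answers the question directly. Extrapolating to FDG in whole cells would be different. There, DHEA and G6PDi-1 raise HT29's uptake and oxidised-product share, though G6PD knockdown by itself reduces that share and H6PD knockdown hardly matters. With outcomes differing between labs, such work needs its own intact-cell tracer check and separate, verified knockdowns.

He makes no such extrapolation. Approve the outline, and use the concentration that halves the vehicle rate under the practical's conditions.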